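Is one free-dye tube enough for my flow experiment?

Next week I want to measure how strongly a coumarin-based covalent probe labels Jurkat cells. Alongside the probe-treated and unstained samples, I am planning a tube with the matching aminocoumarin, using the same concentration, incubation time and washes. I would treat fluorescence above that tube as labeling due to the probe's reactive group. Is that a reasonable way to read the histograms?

Yes, your reading is reasonable. The free-dye control to be wary of is an azidocoumarin, which at millimolar concentration modifies a purified, reduced bacterial peroxiredoxin without copper or alkyne. That makes an azide a questionable blank, even though the reaction has not been demonstrated in cells. You have picked the aminocoumarin, which lacks the azide altogether and does not label cells in flow cytometry. Keep that tube as your dye-only control, apply the same gates throughout, and report the probe's median fluorescence relative to it.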